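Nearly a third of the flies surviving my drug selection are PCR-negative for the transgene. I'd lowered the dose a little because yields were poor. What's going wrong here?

Most likely the lower dose is letting nontransgenic flies through. Kill curves can be steep, so a small reduction can be enough. Put your nontransgenic parental strain on the same batch of food at similar density. If any reach adulthood, you have escapers.

Go back to the previous dose for now, then test several doses spanning the two, with carriers and noncarriers side by side. Use the lowest that gives no noncarrier adults. Mix the drug evenly, use fresh food, and avoid live yeast and crowding, which can both reduce exposure. Remove the parents after two or three days so you don't collect them as survivors.

If the controls all die, suspect the PCR, since single-fly preps can fail. Retest the negatives with primers for an endogenous gene, a known carrier and a tenfold dilution of template. If the DNA is good, try primers within the resistance gene, because a partial construct or another resistant stock could survive while lacking your usual target.

Your original yield may have been normal, as a heterozygous parent crossed to a noncarrier gives only half carriers. Compare it with a drug-free vial. If you're getting about half as many adults, just set up more vials. If you're getting far fewer, check whether Hsp70 drives the resistance gene, since uninduced expression can be too weak, particularly for hygromycin or at a weakly expressing site. If so, test the original dose with and without 30 minutes at 37°C on days 1, 3, 5 and 7 after setup, shocking controls too. If nothing separates carriers cleanly, keep the gentler dose as enrichment and genotype each founder after it has bred.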